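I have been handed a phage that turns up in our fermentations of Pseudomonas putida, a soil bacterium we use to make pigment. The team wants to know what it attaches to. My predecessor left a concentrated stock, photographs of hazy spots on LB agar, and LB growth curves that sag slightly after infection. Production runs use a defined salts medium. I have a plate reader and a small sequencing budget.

My first thought is to sequence colonies from those spots, but haze suggests that plenty of ordinary cells survive. If they display little receptor in LB, they will swamp any true mutants. I need conditions in which the parent dies.

The evidence for this comes from a narrow set of P. aeruginosa phages, and results elsewhere are mixed, so I must test it on our strain.

1. I will compare LB, our production medium, and MOPS with 20 mM acetate, calcium and iron. I will follow optical density for 24 hours at our usual 30°C, starting at 10⁵ CFU/mL, with and without one phage per cell. Growth phase can change the surface, so I will test cells at the stage I intend to infect.
2. I will divide each infected curve's area by its control's and choose a medium with a low ratio and visible clearing. This choice matters most, and it applies to precultures, selection, purification and retesting. Going back to LB could make even the parent look resistant.
3. I will grow cells to OD600 0.5, dilute, and fill 90 wells with 10⁴–10⁵ cells and 10⁸ PFU each, in 200 µL. The sealed plate will shake for 36–48 hours if the medium is minimal.
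4. With K clear wells and N cells per well, mutant frequency is −ln(K/90)/N. I will adjust N until K is 20–80. If everything grows, I will retest survivors. Resistant ones suggest too many cells, while sensitive ones send me back to the media comparison.
5. I will streak survivors from independent cultures three times, confirm resistance, and sequence them beside the parent.
6. I will measure free phage after ten minutes of adsorption at one phage per hundred cells. Receptor mutants should leave nearly all unbound, unlike the parent. Restoring the gene should bring back both binding and plaques.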